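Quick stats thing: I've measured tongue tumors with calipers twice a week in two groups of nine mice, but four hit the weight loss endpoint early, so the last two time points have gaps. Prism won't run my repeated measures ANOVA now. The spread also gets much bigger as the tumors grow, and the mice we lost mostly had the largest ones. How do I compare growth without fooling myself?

Fit a mixed-effects model to log tumor volume. It keeps every mouse's measurements, and the log scale usually evens out the spread.

1. Calculate volume as length × width²/2 and take logs, starting when tumors are measurable. Leave the gaps blank, since dropping those mice or carrying their last values forward understates growth.
2. In Prism 8 or later, choose the mixed-effects option in the two-way ANOVA dialog, with the Geisser-Greenhouse correction. The time × group interaction tests whether growth differs.
3. If the log curves are roughly straight, I'd instead make growth rate the main comparison. In R, with lmerTest loaded, use lmer(log(volume) ~ day * group + (day | mouse)). Report the slope difference with its confidence interval. A simpler alternative is fitting one slope per mouse and comparing them with Welch's t-test.
4. Repeat the analysis through the last day all 18 were alive. The model handles dropout explained by recorded tumor sizes, but weight loss may reflect invasion that calipers miss. If the results disagree in direction or size, report both and temper the claim.

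Plot each mouse's curve with removals marked, because late group means can suggest a false plateau. Also report losses per group and a Kaplan-Meier plot of time to endpoint, especially if the four came mostly from one group.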